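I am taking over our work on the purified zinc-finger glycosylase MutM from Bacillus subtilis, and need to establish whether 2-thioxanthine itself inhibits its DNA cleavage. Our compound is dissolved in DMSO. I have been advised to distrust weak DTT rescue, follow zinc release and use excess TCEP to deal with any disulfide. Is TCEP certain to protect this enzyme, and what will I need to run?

No, it is not certain, but I expect substantial protection. Preparations of 2-thioxanthine inhibit Lactococcus lactis Fpg, Escherichia coli Nei and human NEIL2 and eject their zinc. In Fpg, a disulfide from the DMSO stock oxidises the finger's cysteines, and equimolar thiols slow zinc loss by no more than about half at 10 mM compound. Fivefold excess TCEP largely prevents its inhibition at 0.2 mM compound. My enzyme is an Fpg homologue from another species, so I will assume the same chemistry.

The activity comparison matters most. I need 0.2 mM compound with and without 1 mM TCEP, plus solvent and TCEP-only tubes. TCEP goes in before MutM, since the aim is to prevent irreversible damage. Protection would implicate the stock, while continued inhibition would make a disulfide unlikely.

For zinc release, I will set up 200 µl mixtures of 5 µM enzyme and 100 µM PAR indicator in 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% DMSO. After adding 10 mM compound or solvent, I will read triplicates over time at 500 nm and room temperature against zinc sulfate standards. A second set gets 10 mM DTT, with DTT-only controls. Fitting zinc per enzyme to A(1 − exp(−kt)) lets me compare rates and see even partial protection.

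That assay takes much more compound than inhibition does and will not tell me why the metal leaves. I will therefore look for disulfide in the stock by LC-MS and test activity with fresh, reduced, DMSO-free compound. I also need protein mass alongside PAR to confirm finger damage, because TCEP can protect even enzymes with no cysteines.

I expect the old stock to contain disulfide and damage the finger, TCEP to preserve most activity, and the fresh compound to do little. With that pattern, I will attribute the inhibition to the disulfide and take 2-thioxanthine itself off our inhibitor list.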